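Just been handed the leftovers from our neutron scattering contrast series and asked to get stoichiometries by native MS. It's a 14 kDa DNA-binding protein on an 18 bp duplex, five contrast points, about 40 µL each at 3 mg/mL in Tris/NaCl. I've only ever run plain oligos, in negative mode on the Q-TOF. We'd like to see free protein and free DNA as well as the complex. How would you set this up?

I'd exchange into 200 mM ammonium acetate in H₂O, near pH 7, and use positive-mode nanospray, which gives you the best chance of seeing all three species. First ask whether the protein was expressed deuterated. That could add up to about 750 Da, which won't wash out as solvent deuterium does.

- Start with the sample containing the least D₂O, and keep the five separate. Give the others several hours after exchange, as buried deuterium can linger.
- Use two successive desalting spin columns with a 6 to 7 kDa cutoff, since DNA holds sodium.
- Dilute to 5 to 10 µM. A 1:1 complex is about 25 kDa, so you have roughly 120 µM if 3 mg/mL is the total.
- Spray at 1.0 to 1.4 kV over m/z 500 to 5,000, with a cool source and low collision energy. Expect the 1:1 complex around 8+ to 10+, and raise the cone voltage only enough to sharpen it.

Switch to negative mode if free DNA is faint. Keep to H₂O for all five samples, because in that polarity D₂O can suppress the free protein signal and make the contrast points look different. If the complex is weak, try gentler voltages and 100 mM ammonium acetate. If you see only complex, binding may simply be tight, so add a little of either partner.

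Confirm higher stoichiometries at a few dilutions, since nonspecific ones fade, and don't read peak heights as concentrations, because protein and DNA ionise differently.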